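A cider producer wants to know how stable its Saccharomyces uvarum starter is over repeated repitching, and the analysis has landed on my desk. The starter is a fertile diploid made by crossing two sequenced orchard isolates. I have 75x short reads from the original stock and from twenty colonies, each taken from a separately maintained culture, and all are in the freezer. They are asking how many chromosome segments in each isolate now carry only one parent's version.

I could count every pair or trio of homozygous SNPs, but I am searching tens of thousands of markers for rare changes, so even occasional miscalls could swell the answer. Adjacent sites share reads and can fail together. Good depth, unique mapping and indel realignment do not remove that risk. My plan is as follows.

1. I will keep markers that are heterozygous in the stock and callable in all twenty isolates.
2. I will find consecutive markers homozygous for one parent and inspect depth for deletions or missing chromosomes. Normal depth will not prove the genotypes right.
3. I will provisionally require ten SNPs per run, before merging any neighbors. This is the decision that matters most. Smaller runs go on an unconfirmed list, with no mechanism attached and no place in counts or rates.
4. I will sporulate several isolates and sequence a complete tetrad from each, since haploids are easier to genotype. A real tract segregates 4:0. A 2:2 pattern, or an occasional 3:1, means the diploid was still heterozygous.
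5. For each SNP count, I will divide contradicted tracts by tested tracts, then take the lowest cutoff at and above which none fail. With no failures among n independent tracts, the 95% upper error bound is about 3/n.
6. I will use that cutoff for every comparably sequenced isolate, including any that will not give four viable spores. Short tracts of special interest can be confirmed by spores or Sanger sequencing and reported separately.

The evidence for ten is thin, coming from one hybrid and an older caller, so this starter needs its own calibration. I will filter on marker number, because dense SNPs can support a physically tiny tract. My report will show totals at several cutoffs and explain that some real short conversions will be missed.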